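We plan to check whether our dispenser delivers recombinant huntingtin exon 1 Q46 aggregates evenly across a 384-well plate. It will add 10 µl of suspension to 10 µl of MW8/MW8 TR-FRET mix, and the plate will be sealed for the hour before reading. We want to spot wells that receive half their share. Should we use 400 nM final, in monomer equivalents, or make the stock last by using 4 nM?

Evaporation at the edges is the familiar worry in a uniformity test, but your seal should deal with it. Think instead about what it means to treat consistent readings as success. Background can be very consistent, so a test run below its detection limit may pass beautifully. That limit can be high when an assay relies on neighbouring labels and has no rinse, probably because a small number of pairs is hard to distinguish from all the unbound antibody.

At 4 nM, a well with its full share and a well with no aggregate would probably look alike. You could get an excellent coefficient of variation and approve a dispenser that leaves most of the aggregates in its tubing.

Use 400 nM. In TR-FRET, MW8/MW8 detects these aggregates from roughly 40 nM over about two log units, so a half-share of 200 nM is still five times the floor. Prepare an 800 nM suspension in buffer with albumin and Tween-20, and give each 20 µl well about 3.3 ng MW8-terbium and 33 ng MW8-d2. Before filling the plate, pipette a twofold series by hand, with blanks, to check that 200 and 400 nM respond proportionally on your reader. If you can't spare that much protein, dispense a dilute suspension and measure it by washed electrochemiluminescence, where this pair does have picomolar sensitivity.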